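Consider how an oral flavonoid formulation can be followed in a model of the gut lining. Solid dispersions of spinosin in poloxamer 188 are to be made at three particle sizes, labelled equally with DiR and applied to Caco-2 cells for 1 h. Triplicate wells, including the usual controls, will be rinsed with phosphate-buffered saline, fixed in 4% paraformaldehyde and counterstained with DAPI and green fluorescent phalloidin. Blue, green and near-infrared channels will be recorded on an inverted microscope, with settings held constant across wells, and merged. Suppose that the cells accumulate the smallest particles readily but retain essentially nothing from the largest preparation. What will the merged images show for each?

Each channel reports a different component. DAPI marks nuclei in blue, and phalloidin marks filamentous actin in green, especially along the cell borders. Neither depends on uptake, so both should look alike across the wells. DiR, usually displayed in red, marks labelled material that remains after rinsing. With equal labelling and fixed settings, more retained material gives a brighter signal.

Could background from the cells or reagents pass for DiR? It would need to be excited near 750 nm and emit near 780 nm. Cellular and fixative-induced autofluorescence lies mainly in the blue and green and is very weak at those wavelengths, while DAPI and the green dye are essentially not excited there. Any faint background would also be shared by all wells and visible in the untreated controls, so it could not create a difference between particle sizes.

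The merged images for the smallest particles will therefore show blue nuclei and green cell outlines with clear red spots or patches in the cytoplasm around the nuclei, turning yellow or orange where red and green overlap. Those for the largest preparation will show the same blue nuclei and green outlines with essentially no red, much like the untreated cells.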